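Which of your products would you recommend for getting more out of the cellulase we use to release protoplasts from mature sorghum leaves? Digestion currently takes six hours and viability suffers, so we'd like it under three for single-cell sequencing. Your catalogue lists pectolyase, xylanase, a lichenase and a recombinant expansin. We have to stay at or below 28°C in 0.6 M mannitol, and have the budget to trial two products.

I would trial pectolyase and xylanase. Pectolyase separates cells by digesting the middle lamella, while xylanase attacks the arabinoxylan that shields cellulose in grasses. Lichenase is the reserve choice, because its substrate is generally more abundant in young tissue, and expansin is the least predictable on mature walls.

Keep your cellulase dose and use 0.6 M mannitol with 10 to 20 mM MES at pH 5.7, 1 to 10 mM calcium chloride and 0.1% BSA, at 26 to 28°C. Compare your current mix with these additions:

- Add pectolyase alone at 0.05%, rising to 0.1% only if needed, because excess harms viability.
- Add xylanase alone at trial doses of 1 and 10 U/mL, since its rated activity may refer to a higher temperature.
- Add both, which is your best prospect for finishing within three hours.

Remove the midrib, slice 0.5 to 1 mm strips with a fresh blade, vacuum infiltrate for 10 to 20 minutes and shake at about 40 rpm in darkness. Count hourly with fluorescein diacetate, aiming for at least 85% viability.

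If release remains slow, abrade the epidermis or harvest early from more tissue. Check that bundle sheath cells are represented, since they release later than mesophyll, and consider nuclei if they are missing. Before sequencing, wash into calcium-free mannitol to protect reverse transcription.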